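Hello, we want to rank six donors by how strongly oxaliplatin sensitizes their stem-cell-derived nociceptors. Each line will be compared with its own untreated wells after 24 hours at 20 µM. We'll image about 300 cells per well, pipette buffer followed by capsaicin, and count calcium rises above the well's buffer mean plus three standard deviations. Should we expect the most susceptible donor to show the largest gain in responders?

Most people would ask about donors starting at different levels, but your matched untreated wells let you account for that.

My concern is that the yardstick can change along with the thing it measures. When a supposedly neutral control produces the outcome too, allowing for it cancels some of the true effect. In water disinfection, uncoated plastic can remove many bacteria, probably by holding on to them, and deducting that loss makes a light-activated coating seem weaker than it is.

Your equivalent is the buffer, whose arrival can mechanically activate nociceptors after this treatment. Even a modest minority of responding cells can lift the cutoff into the range of real capsaicin signals. If your most susceptible donor also develops the most mechanical sensitivity, that line could show the smallest gain, or a loss, and be labelled resistant.

Before ranking anyone, pool untreated buffer responses and choose a fixed boundary above the noise but beneath clear capsaicin peaks. Image every line with identical settings. Continue calculating mean plus three standard deviations per well, but substitute the boundary whenever the result is higher. For each donor, also report the percentage crossing the boundary with buffer alone. Since those cells can inflate the capsaicin count, repeat the ranking among buffer-negative cells, remembering that they are a selected population.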